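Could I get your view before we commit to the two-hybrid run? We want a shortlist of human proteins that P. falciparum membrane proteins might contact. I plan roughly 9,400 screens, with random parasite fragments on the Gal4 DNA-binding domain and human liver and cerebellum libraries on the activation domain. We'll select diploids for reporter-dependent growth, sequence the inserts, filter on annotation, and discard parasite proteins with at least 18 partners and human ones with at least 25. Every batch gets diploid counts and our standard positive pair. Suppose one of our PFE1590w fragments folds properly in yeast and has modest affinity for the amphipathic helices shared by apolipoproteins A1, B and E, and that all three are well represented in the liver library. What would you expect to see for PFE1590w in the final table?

I'd expect PFE1590w to appear in the final table with ApoA1, ApoB and ApoE as candidate partners, recovered mainly from the liver library.

A folded fragment with modest affinity is usually enough to drive a growth reporter, and well-represented preys give you repeated chances to catch each pair. You may get several overlapping inserts covering the amphipathic helices, with ApoB present as fragments because it is so large. Three partners, even with a few extras, is well below your cutoff of 18.

Could those same rows arise because a fusion activates the reporter alone or with anything? A self-activating bait would collect a large, unrelated assortment of preys and trip that cutoff. An indiscriminate apolipoprotein prey, abundant in the library and exposed to roughly 9,400 screens, should readily reach 25 partners and be discarded too. Neither behaviour would naturally produce a small cluster of related proteins, and nothing you describe suggests these fusions have it. I'd go ahead, expecting all three to make your shortlist.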